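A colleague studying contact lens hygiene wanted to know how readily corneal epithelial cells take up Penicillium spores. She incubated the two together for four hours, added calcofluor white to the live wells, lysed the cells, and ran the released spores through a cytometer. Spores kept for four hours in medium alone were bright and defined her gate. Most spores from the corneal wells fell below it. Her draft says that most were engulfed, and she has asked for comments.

The draft needs evidence of where the spores are. Its gate assumes that a spore lying on a cell stains as well as one incubated alone. Airway epithelium can suppress Aspergillus conidia without engulfing them, and those external conidia stain weakly. If corneal cells do likewise, negligible uptake could look nearly complete. Matching incubation times cannot reveal this, because the control contains no epithelium. The effect is not established for this pairing, so she should check whether visibly external spores in her cocultures are dim.

I recommend repeating the experiment with spores labeled beforehand and serum held constant. She should fix the wells, outline the membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and collect confocal z-stacks through the whole cell layer. A spore is internal only if side views show it completely within the cell boundary.

She should score 100–200 cell-associated spores per well, in triplicate wells from three independent experiments, and report 100 × internal / (internal + surface-bound). Until then, her result shows only reduced staining.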